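Anyone silencing a widespread enzyme would expect their cells to be making it. Yet HepG2 liver cancer cells have hardly any RNA for the chromatin enzyme NSD1. A knockdown there probably gives only noise and off-target changes, and the transfection gets blamed. My note from this reading is that a stock's unexpected contents can resemble technical failure.

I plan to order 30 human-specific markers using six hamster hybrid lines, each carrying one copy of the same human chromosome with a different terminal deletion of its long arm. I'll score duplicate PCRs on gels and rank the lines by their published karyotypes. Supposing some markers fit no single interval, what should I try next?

I would be taking inherited descriptions on trust, and when those are wrong, sound assays look faulty. Redesigning primers could be as futile as optimizing that transfection. A short chromosome might retain an invisible distal piece, leading me to discard good markers or place them too near the centromere.

Wheat deletion line 4AL-13 carries such a piece, though in my hybrids it is only a possibility. I'll retest solitary exceptions, then reorder the lines to minimize cases where a shorter arm has something a longer one lacks. Simple misranking should disappear, while a retained fragment should leave a block of markers sharing one exception. Those I'll place from the other lines, calling a marker proximal to a break only when that line and every line broken more distally retain it.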